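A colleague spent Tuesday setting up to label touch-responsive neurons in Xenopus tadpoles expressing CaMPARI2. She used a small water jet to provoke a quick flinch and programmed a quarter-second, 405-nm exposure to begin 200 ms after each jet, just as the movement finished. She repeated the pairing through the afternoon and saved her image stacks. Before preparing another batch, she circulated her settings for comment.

**Review:** The setting I would change is the 200-ms wait. The end of a flinch need not mark the best moment for conversion. After brief activity, CaMPARI2 often labels more strongly and reproducibly when illumination begins 500-750 ms from the stimulus, with the animal already still. Her light may be going off before that window opens.

This range comes from zebrafish, and experience elsewhere is mixed. She should assign about ten tadpoles each to 250, 500, 750 and 1,000 ms, hold the dose constant, and adopt whichever gives strong, consistent enrichment over controls in predefined touch-responsive regions.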